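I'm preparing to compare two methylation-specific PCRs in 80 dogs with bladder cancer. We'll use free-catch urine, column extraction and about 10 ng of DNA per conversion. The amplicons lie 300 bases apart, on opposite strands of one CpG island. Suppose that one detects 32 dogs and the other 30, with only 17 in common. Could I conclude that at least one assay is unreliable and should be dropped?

You would be using agreement to judge two tests that read different molecules from a small supply. When targets are rare, each test receives its own chance handful, and two sound tests can disagree often. Your amplicons can end up on separate fragments, and their strands become separate templates on conversion. Dropping one could therefore discard a dozen or more true detections.

In human urine at this input, assays on one island often detect substantially different patients, probably through such sampling. For dogs that remains a suspicion. Repeat one assay on fresh aliquots: if sampling is responsible, the repeat should add about as many dogs as the other assay does. Your counts alone cannot exclude patchy methylation, strand effects or error.

Judge the pair against independence instead of perfect agreement. Independent assays would detect 32 + 30 − (32 × 30)/80 = 50 dogs, a gain of 18 over the better one. A tentative expectation from human urine is 70% of that gain, or about 45 dogs, which is just what your scenario gives. Run both assays on cancer-free dogs with similar urinary signs, expecting false positives to accumulate too. If that cost is acceptable, keep both and call the island positive when either amplifies.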